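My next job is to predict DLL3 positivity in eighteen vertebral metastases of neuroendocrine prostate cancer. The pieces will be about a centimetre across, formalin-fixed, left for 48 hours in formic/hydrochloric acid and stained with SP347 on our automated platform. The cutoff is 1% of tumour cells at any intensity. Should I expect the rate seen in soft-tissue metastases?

I'd be borrowing a figure from material prepared far more gently. Rough handling invites me to predict an undercount, but that assumes it can only subtract, and it may also introduce signal. Here the long decalcification could lose faint expressers while lifting negatives over that low cutoff. I can't predict the net rate, or call it a minimum.

The specific finding, unexplained and so far resting on cell lines, is that this exposure can produce false membranous SP347 staining while fading the real, granular cytoplasmic kind. Prior fixation doesn't prevent it.

I'll therefore forecast three categories: cytoplasmic positives, unstained cases that may hide weak expression, and membranous-only cases. The last will be reported as indeterminate, however many cells stain, and withheld from the positive count until undecalcified tumour, preferably from the same lesion, settles their status.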